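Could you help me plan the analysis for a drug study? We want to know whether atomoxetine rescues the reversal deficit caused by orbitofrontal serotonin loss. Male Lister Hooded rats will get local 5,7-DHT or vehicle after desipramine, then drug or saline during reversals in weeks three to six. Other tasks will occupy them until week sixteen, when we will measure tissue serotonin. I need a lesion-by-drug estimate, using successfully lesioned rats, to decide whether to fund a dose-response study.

Ten weeks separate your last reversal from the assay that defines "successfully lesioned." Orbitofrontal serotonin falls by roughly four fifths at three weeks, yet can match sham beyond three months, even in rats that were impaired. Your filter could remove informative animals from the drug comparison.

Add at least five lesioned rats and five shams for each of two collections, at weeks three and six. Draw them randomly from the same surgery batch, matching infusions, anesthesia, analgesia, feeding and training. Express orbitofrontal depletion as a percentage of same-day sham levels, with confidence intervals, and repeat at week sixteen. Weak early depletion means fixing the procedure before interpreting any rescue.

Is this sure to work? No. It is a workable design that hasn't been shown to beat the alternatives, and it verifies your procedure without certifying each dosed rat's lesion. It does give you depletion estimates from the weeks your claim concerns.

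If those are strong, estimate the lesion-by-drug interaction with rats retained despite normal terminal serotonin, and base the funding decision on that estimate.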